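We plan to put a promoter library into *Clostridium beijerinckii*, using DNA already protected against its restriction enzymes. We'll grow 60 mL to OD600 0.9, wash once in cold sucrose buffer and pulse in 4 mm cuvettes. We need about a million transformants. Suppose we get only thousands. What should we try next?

Before adjusting the pulse, I'd look at how far the culture has grown when you collect it. Bacteria change as a culture thickens, and their readiness to accept DNA can change too, so a convenient, large pellet may consist of poor recipients. If yours does, you could spend weeks on voltages and still lose most of the library.

In *C. acetobutylicum*, a protocol built around harvesting at OD600 0.2–0.25, instead of 0.8–1.0, can raise yield a thousandfold or more. Younger cells may admit DNA more easily, but that is untested, and the protocol also changes washing, recovery and DMSO content. Results differ between labs, so for your species this is only a suspicion.

To check it, harvest at OD600 0.2–0.25, 0.5 and 0.9. Grow about five times your usual volume, roughly 300 mL, for the earliest sample. Wash every sample twice in ice-cold anaerobic buffer, resuspend to the same cell concentration and pulse with the same replicating plasmid. Keep recovery times equal, since cell division inflates counts. If culture age is the obstacle, the younger samples should give clearly more colonies per microgram. Make the library at whichever density does best.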